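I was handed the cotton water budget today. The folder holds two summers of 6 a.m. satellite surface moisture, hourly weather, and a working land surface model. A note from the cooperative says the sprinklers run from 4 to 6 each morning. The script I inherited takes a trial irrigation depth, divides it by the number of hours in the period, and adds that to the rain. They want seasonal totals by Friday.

That division bothers me. My first instinct is that timing should average out, but that comes from picturing a linear reservoir, whose mean ignores the schedule. A full model can stay wetter under short bursts than under endless drizzle. Evaporation is the likely reason, though it isn't established. If the drizzle runs are too dry, the fit will favor oversized depths. With a mere 0.01 cm³/cm³ worth a fifth or more of the answer, I could hand over one and a half times the real amount.

So I'll rewrite the input to deliver everything between 4 and 6 a.m.

Labs disagree about how general this is, so I need my own numbers. I'll run both timings with the same depth and compare mean moisture at overpass. Changing the depth gives me S = Δmoisture/Δirrigation, and (burst moisture − drizzle moisture)/S estimates the old script's error.

Then I'll simulate a morning-watered season of known depth and feed it to both versions. I must compare totals, since both could earn a superb weekly correlation.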